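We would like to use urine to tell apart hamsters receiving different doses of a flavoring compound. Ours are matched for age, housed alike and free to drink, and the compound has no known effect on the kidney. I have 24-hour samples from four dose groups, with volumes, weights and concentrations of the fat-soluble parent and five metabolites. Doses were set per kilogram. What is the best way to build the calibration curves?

Build them from concentration first. Total daily output sounds more reliable, but your housing and collection period may already have smoothed out hydration differences, and droplets lost in the cage make volume noisy. In rats, converting to output can harm most of a mixed panel, and even polar metabolites may lose or gain only slightly. The evidence is slim and may not transfer to hamsters, so test it compound by compound.

Look first for a dose trend in volume, which would make conversion change the signal itself. Calculate output as concentration times volume, and also per kilogram if weights differ. Using detected values, subtract each dose group's mean from log concentration and log volume, then regress the concentration residuals on the volume residuals. Only a slope more negative than −0.5 means multiplying will shrink log scatter.

Next, fit each measure against dose in the same hamsters and bootstrap within groups. Move to output only if the interval shows a persuasive R² gain. Finish by checking rank correlation and adjacent-dose separation, since a flattening response can also spoil calibration.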